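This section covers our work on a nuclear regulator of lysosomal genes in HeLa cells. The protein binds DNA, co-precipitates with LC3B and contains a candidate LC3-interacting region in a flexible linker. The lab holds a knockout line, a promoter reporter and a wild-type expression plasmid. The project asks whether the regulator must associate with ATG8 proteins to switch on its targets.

Steps 1 and 2 matter most. A double-alanine mutant checked only against LC3B can appear binding-deficient while other paralogs keep it active.

1. Clone two FLAG-tagged mutants together. Counting the core aromatic residue as 0, substitute alanine at 0 and +3 in one, and remove −1 through +8 in the other, since flanking contacts may sustain binding. Adjust the ends using conservation and structural modeling, avoiding localization signals. Should the motif prove to be within a folded domain, manipulate the ATG8s instead of deleting it.

2. Pair wild type and each mutant with GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2 in separate transfections. One paralog cannot speak for the rest.

3. Extract nuclei thoroughly, because binding may be confined there in fed cells. Capture GFP, then probe inputs and eluates for FLAG, GFP and endogenous p62. Recovery of p62 verifies each bait.

4. Test wild type against LC3B F52A/L53A. Weaker binding to this docking-site mutant supports a LIR-type interaction even if the alanines have little effect.

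5. Calculate eluted FLAG ÷ input FLAG ÷ eluted GFP, relative to wild type, to correct for expression and capture. Require a strong, repeatable drop for every paralog that wild type binds, with unchanged abundance, localization and turnover. If binding remains, revisit the boundaries or seek a second site.

6. Run reporter and knockout rescue assays with both mutants. Normal activity from a partial binder cannot establish ATG8 independence.

7. Verify DNA binding and knock down several paralogs one at a time, because deletions can cause unrelated damage. Losing a relevant paralog should reduce wild-type activity and affect the deletion less.

The deletion strategy rests on one protein, largely on overexpression pull-downs, and the role of the flank is unproven. Let the panel decide, and prefer the two alanines whenever they pass it.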